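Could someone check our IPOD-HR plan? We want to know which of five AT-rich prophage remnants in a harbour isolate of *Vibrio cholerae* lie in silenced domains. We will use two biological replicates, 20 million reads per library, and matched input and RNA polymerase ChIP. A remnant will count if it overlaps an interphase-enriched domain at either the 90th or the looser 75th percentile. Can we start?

Best answer: Both of your cutoffs discard the same end of the distribution. That is harmless if the discarded end contains only background, but if your targets concentrate there, filtering removes the evidence. A statistical cousin occurs in non-recombining genomes, where excluding high-frequency variants conceals harmful mutations swept upward by beneficial ones and inflates estimates of adaptation.

Your filter rejects all DNA that is scarce at the interphase. A remnant wrapped in poorly recovered complexes would fail both tests, and you would count too few as silenced.

Your five are just the sort at risk. In *V. cholerae*, acquired AT-rich regions that overlap H-NS binding frequently appear as long valleys, probably because those complexes end up outside the interphase. The peaks favour GC-richer DNA and metabolic genes, so the software will still produce a respectable-looking list.

Add a mirrored pass: flip the scores, recompute both percentiles and call negative domains of at least 1,024 bp. Check that each valley is there before polymerase subtraction, which can carve false ones at highly expressed genes. Count a remnant of either sign as a candidate if both replicates agree, polymerase occupancy is low and uniquely mapped input coverage is adequate.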